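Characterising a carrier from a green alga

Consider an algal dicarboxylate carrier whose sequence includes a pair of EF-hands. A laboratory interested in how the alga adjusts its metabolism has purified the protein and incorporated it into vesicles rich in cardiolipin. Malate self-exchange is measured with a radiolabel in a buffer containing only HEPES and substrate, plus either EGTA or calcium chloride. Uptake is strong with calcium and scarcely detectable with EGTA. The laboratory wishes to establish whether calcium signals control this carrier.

The two buffers differ in what they offer the membrane. Divalent cations counter the charge on cardiolipin, and withdrawing them at low ionic strength can abolish uptake. Calcium then appears to activate even an unregulated carrier. The essential remedy is to keep about 1.5 mM free magnesium in both conditions and to test a construct without the sensor.

1. Treat buffers with Chelex at 3 g/L before adding magnesium. Measure residual calcium by ICP-MS if available.
2. Incubate the protein for 30 minutes with 50 mM EGTA and 50 mM EDTA. Desalt into 5 mM EGTA without EDTA, which would sequester magnesium.
3. Reconstitute with 5 mM EGTA and about 3 mM ultrapure MgCl₂.
4. Prepare calcium-free buffer with 20 mM HEPES at pH 7.4, 5 mM EGTA and 1.5 mM free magnesium. For one metal, total = free + total EGTA × free/(Kd + free), using the apparent Kd for your pH, temperature and ionic strength. Include magnesium during gel filtration and washing.
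5. Prepare calcium buffer with about 6 mM CaCl₂ and 5 mM EGTA, leaving 1 mM free calcium. The saturated EGTA binds almost no magnesium, so about 1.5 mM MgCl₂ suffices. Readjust the pH.
6. Assay the transport domain alone in both buffers. Similar stimulation by calcium cannot come from the sensor. If it is inactive without calcium, increase magnesium until uptake plateaus.
7. Assay a folded mutant with its calcium-coordinating residues changed to alanine. Full activity argues against magnesium or trace calcium activating that site.
8. Normalise initial rates to moles of incorporated protein. Conclude regulation only if the wild type responds and both controls do not.

This procedure rests on aspartate self-exchange by one carrier, and destabilisation is an inference that a leakage assay can test. Salt or neutral lipids may help, but verify this with the sensor-free construct. Electrogenic exchange also requires a controlled membrane potential. Some carriers really are calcium-regulated, and magnesium is not inert when it forms part of the substrate, as with ATP-Mg.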